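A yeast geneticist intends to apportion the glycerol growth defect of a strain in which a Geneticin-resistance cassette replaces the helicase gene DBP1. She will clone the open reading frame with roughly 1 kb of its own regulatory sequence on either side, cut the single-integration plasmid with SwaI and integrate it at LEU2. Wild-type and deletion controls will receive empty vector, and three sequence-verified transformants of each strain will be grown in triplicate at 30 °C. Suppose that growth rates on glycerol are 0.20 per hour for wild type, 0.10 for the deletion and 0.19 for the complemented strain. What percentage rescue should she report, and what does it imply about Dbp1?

Rescue should be measured against the size of the defect. Deletion lowers the growth rate by 0.20 − 0.10 = 0.10 per hour, and the added gene restores 0.19 − 0.10 = 0.09 per hour. The fraction recovered is therefore 0.09/0.10. Dividing 0.19 by 0.20 gives 95%, but that describes growth relative to wild type.

A resistance cassette can disturb neighbouring genes, which could itself impair growth on glycerol. Her design tests this, because the cassette stays in place while DBP1 is supplied from LEU2. A defect caused by local interference would persist in the complemented strain, yet only 0.01 per hour remains, and that may be within replicate variation. The empty-vector controls account for integration and the marker, and three transformants guard against a clonal oddity.

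If she obtains these rates, she should report about 90% rescue, with uncertainty calculated across transformants. That would imply that loss of Dbp1 accounts for most, and possibly all, of the defect, and that Dbp1 is needed for normal growth on glycerol at 30 °C.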